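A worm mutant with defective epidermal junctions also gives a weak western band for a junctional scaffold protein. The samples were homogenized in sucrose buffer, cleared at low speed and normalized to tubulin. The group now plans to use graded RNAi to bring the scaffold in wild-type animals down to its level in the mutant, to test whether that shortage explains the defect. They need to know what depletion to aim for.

The RNAi target must be the ratio of totals, so consider how a band arises. Let an animal contain an amount T of scaffold. Without detergent, clearing sediments a share p along with membranes and other large material, leaving S = T(1 − p). If tubulin partitions alike in both strains, dividing mutant by control gives:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

The existing blot therefore gives the target only if the two shares match. If the soluble share halves, the band halves with T unchanged, and the RNAi would imitate a shortage that does not exist. More replicates cannot separate these factors.

Measure T directly by boiling whole worms in SDS sample buffer and loading them uncleared. To obtain p, spin matched homogenates as before, resuspend each pellet to its supernatant's volume, boil both in sample buffer and load equal volumes. The pellet signal is P = Tp, so p = P/(P + S). Check that P + S matches saved input.

Aim for a fractional depletion of one minus the uncleared ratio. If the total is undiminished, investigate localization instead.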